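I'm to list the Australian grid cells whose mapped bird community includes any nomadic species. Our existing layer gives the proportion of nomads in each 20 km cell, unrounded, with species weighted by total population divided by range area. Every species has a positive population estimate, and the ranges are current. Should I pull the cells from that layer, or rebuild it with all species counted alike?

One density stretched over a whole range is a rough guess at any given place. Guessed weights can put more error into an average than they take out. In winter bird maps they often worsen agreement with ground counts, probably by letting the wrong species dominate a cell, so these proportions may well be off.

For that to hurt me, though, my answer would have to depend on how large a proportion is. I only need to know whether it exceeds zero. Every weight is positive, so a cell with a nomad scores above zero under either scheme, and a cell without one scores exactly zero. Rebuilding would return the identical list.

I'll use the existing layer, select every cell above zero, and export the cell identifiers.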